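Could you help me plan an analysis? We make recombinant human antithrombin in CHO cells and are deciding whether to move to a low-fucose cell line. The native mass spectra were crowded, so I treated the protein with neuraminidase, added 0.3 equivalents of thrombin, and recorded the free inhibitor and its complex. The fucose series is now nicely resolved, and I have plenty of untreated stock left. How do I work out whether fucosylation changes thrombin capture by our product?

Spectra like yours become clean because neuraminidase collapses many sialylation states into a few peaks, so thrombin meets a different molecule from your product. Fucose survives, but its influence may not. In alpha-1-antitrypsin M1V, core fucose appears to favor elastase capture by repositioning sialylated glycan tips, and desialylation erases that advantage. Antithrombin could behave either way, so test it.

1. Give untreated and desialylated aliquots the same 0.3 equivalents of thrombin in at least three independent experiments. This comparison matters most.
2. Confirm complete digestion, because one sialic acid (291 Da) resembles two fucoses (292 Da).
3. Pair resolved glycoforms differing only by one fucose (146 Da).
4. Calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated), separately for each aliquot. These ratios are not equilibrium constants.

Base the cell line decision on the untreated F. Rely on digested material in future only if both F values agree within your assay tolerance. If no untreated pairs resolve, report the question as open, even if the digested F equals one.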